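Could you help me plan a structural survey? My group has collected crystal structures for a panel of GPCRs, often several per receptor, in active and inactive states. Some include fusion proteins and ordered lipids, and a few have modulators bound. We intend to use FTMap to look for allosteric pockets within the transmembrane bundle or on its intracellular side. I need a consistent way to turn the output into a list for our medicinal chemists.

The natural first move is to pool the output and retain everything with at least 16 clusters. Expect that to cost you roughly two in five real sites. The figure works for soluble proteins, but even buried GPCR pockets with potent modulators can score as low as seven, probably through competition for probes. Compare pockets only with others in the same structure, as follows.

1. Prepare each model by removing everything outside the seven-helix domain and filling in incomplete side chains. Otherwise, irrelevant surfaces and spurious gaps will capture probes.
2. Use FTSite alongside FTMap. It merges neighboring hot spots and orders sites by contacts with the protein, so it can recover pockets that individual cluster counts undersell.
3. List every pocket that holds one of FTMap's three leading hot spots, labeled 0 to 2, or coincides with one of FTSite's three leading sites. This rule makes the largest difference.
4. Give the rejects a second look. Combine counts from hot spots in one cavity, starting with centers about 5 Å apart or less, and reinstate the pocket if it now places in the top three. This step is only lightly tested.
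5. Repeat for all structures of each receptor and accept a pass in any, because pockets change with conformation. Set priorities by count, but do not invent a smaller threshold.
6. Put the crystallographic ligands and lipids back and label the orthosteric and lipid sites, which frequently come first.

Your modulator complexes provide the check. With the modulator removed, a shortlisted hot spot should fall within 5 Å of its position. Relax the rank limit for families where that fails. Deep class C pockets may require going down to sixth place.

Tell the chemists that nobody has measured how many such candidates are false leads. Recovery may also be poorer from structures lacking a modulator, and an empty lipid-facing surface means little, since neither program is parameterized for it.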